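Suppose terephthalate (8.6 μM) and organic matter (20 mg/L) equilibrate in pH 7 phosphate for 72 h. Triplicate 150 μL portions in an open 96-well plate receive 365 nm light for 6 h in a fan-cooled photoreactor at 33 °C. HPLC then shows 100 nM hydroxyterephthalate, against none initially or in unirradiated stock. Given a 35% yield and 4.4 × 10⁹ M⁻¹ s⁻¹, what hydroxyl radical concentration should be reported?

Let's do the arithmetic, then see what it assumes. At a 35% yield, 100 nM product means 286 nM terephthalate reacted, only about 3% of the probe. We divide 100 nM by (0.35 × 4.4 × 10⁹ M⁻¹ s⁻¹ × 8.6 μM × 21,600 s) and get 3.5 × 10⁻¹⁶ M.

That assumes the volume stayed constant. But we have 150 μL, under 5 mm deep, sitting open at 33 °C in moving air for six hours. Losing just 30 μL would inflate the result by 25%. At a rough 5–15 μL per hour, we would lose 30–90 μL, inflating it by 1.25 to 2.5 times, probably most in edge wells. The unirradiated stock cannot reveal this, because it has no product to concentrate.

Can we correct for it? Evaporation concentrates probe and product together, so their ratio still records the radical exposure. Our mistake would be comparing concentrated product with the original 8.6 μM probe. The organic matter also concentrates, so even a corrected figure is an average over a changing solution.

We might also wonder whether the lamps destroy hydroxyterephthalate. Its absorption peaks near 315 nm and is weak at 365 nm, so that is probably a much smaller effect.

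We therefore shouldn't report 3.5 × 10⁻¹⁶ M as it stands, since it is likely too high, plausibly by around twofold. If we have the final well volumes, we multiply it by final volume/150 μL, so 75 μL remaining would give about 1.7 × 10⁻¹⁶ M. Alternatively, we measure terephthalate in the same final samples and use that in place of 8.6 μM. Without either measurement, we repeat with a UV-transparent seal or capped vessels and confirm the volume by weighing.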